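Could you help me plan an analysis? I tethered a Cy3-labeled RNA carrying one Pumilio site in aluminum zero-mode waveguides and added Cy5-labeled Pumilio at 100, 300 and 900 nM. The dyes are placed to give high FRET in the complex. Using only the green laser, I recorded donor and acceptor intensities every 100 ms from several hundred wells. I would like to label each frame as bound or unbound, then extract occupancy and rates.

Traces like yours arise from two processes. Protein binding the RNA raises the acceptor and lowers the donor. Protein sticking to the well adds a wandering acceptor signal, even under green light alone, but leaves the donor unchanged.

FRET efficiency, A/(A + D), rises in both cases. Because aluminum quenches Cy5, real complexes may read only 0.5–0.6, and stray signal around 40% of the unbound donor intensity crosses the midpoint cutoff. You would get false events, merged dwells and inflated occupancy, even with a hidden Markov fit. Make the donor drop a requirement instead:

1. Correct for background and bleed-through, and look for acceptor drift over a flat donor.
2. Remove blinks and bleaching, where the donor falls past its bound level to background.
3. For each molecule, take the median of the upper donor plateau as D0.
4. Calculate **M = A × (D − D0)²** from each frame's acceptor intensity A and donor intensity D. Sticking leaves the squared term near zero, while binding makes both factors large.
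5. Choose one threshold per trace, between the baseline and clearly anticorrelated events, and call frames above it bound. Start at one eighth to one quarter of the bound M level, provided that clears the noise. Never pool raw M across wells, since it scales with brightness cubed.
6. Overlay the calls on both channels. Events should start and end with opposing steps.
7. Calculate occupancy and dwell times. For simple binding, the association rate should scale with concentration while bound lifetimes hold steady.

This score needs a stable D0, can miss low-FRET binding and says nothing about distance. Its error rates are unmeasured, so test a nonbinding mutant RNA with 900 nM labeled Pumilio, which should give essentially no events. A protein-free control cannot reveal sticking.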